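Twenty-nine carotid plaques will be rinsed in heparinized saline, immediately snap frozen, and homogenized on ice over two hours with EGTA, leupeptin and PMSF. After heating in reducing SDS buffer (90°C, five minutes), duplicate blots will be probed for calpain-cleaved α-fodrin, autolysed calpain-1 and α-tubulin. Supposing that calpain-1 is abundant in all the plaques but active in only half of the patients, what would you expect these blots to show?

Active calpain-1 trims its own large subunit and cuts α-fodrin, so both products record activity, whereas the intact enzyme reflects only abundance. Two hours of homogenization raises the question of whether those products could form in the tube, especially from calcium-rich tissue. That would require free calcium and uninhibited enzyme. Here EGTA chelates the calcium, leupeptin inhibits calpain directly even if some calcium escapes chelation, PMSF covers serine proteases, and ice slows whatever remains. Snap freezing and heating in SDS protect the steps on either side. Cleavage during preparation is therefore very unlikely to make inactive plaques look active.

The blots should divide the patients into two groups. About 14 or 15 plaques should show autolysed calpain-1 at roughly 76–78 kDa together with calpain-cleaved α-fodrin at about 145–150 kDa. The rest should show little or none of either product. If the calpain antibody also recognizes the intact 80 kDa subunit, that band will appear in both groups. α-Tubulin, near 50 kDa, should be similar across equally loaded lanes, and the duplicates should agree.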